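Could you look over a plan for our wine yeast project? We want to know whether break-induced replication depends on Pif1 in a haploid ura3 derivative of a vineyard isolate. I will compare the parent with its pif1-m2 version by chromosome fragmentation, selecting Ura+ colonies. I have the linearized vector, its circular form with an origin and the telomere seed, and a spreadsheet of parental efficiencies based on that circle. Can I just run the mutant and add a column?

You will need a different control and new parental measurements. In S288C, a circle with an origin and a telomere seed can yield no transformants in pif1-m2, despite needing no repair. Whether that extends to your vineyard background isn't established, but a zero would leave efficiency undefined, and a depressed count would inflate it and could hide a defect.

Build the comparison on pRS416, a seed-free centromeric URA3 plasmid that transforms the S288C mutant.

1. Prepare competent cells of the parent and the mutant.
2. Transform parallel aliquots of each with 100 ng of linearized vector or 100 ng of pRS416.
3. Divide each strain's vector transformants by its own pRS416 transformants, and compare those ratios.

The parent matters most here. Wild-type efficiency comes out differently with the two controls, probably because pRS416 transforms better. Setting a new mutant value beside your old column could therefore create or exaggerate a defect. Start a fresh spreadsheet, with both strains normalized to pRS416.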